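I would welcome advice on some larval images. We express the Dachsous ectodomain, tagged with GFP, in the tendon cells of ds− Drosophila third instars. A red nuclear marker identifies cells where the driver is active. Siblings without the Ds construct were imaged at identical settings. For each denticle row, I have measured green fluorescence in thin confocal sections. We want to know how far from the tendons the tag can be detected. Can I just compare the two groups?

Yes. Extra genotypes become necessary when signalling range is inferred from denticle polarity, because distant rows can turn even when Ds has no Fat to bind. You would then subtract the shift that the construct causes in ft− larvae, measured against their own baseline.

You are measuring the tag itself, however, and a cell that turns for unrelated reasons gains no GFP. Subtract the siblings' background row by row, calculate confidence intervals across larvae, and report the farthest row reliably above background. Describe this as the detectable spread of the tag.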